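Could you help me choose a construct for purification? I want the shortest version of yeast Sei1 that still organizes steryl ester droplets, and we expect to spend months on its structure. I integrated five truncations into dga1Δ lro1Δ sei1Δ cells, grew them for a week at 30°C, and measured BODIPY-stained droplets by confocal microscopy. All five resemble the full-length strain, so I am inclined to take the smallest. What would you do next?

Yeast limited to steryl esters make very few, small droplets at 30°C, and even complete seipin loss looks modest there. Your smallest construct could therefore be inactive and still resemble full length. I would retest before purifying anything.

1. Set up all five truncations, full-length Sei1 and the null in triplicate, at OD600 0.1 in inositol-free synthetic medium with 2% glucose.
2. Most importantly, incubate at **37°C for 24 hours**, shaking at 200 rpm. You do not need a week. The cells accumulate more steryl ester and more droplets, and seipin failure becomes conspicuous.
3. Carry 30°C flasks for comparison, and make sure everything reaches stationary phase alive.
4. Obtain about 1,500 diameters per strain and counts from at least 100 cells, empty ones included. Examine both tails of each histogram, since averaging conceals a mixture of minute and enormous droplets.
5. Pick the shortest construct matching full length, provided full length gained droplets and the null is distinctly abnormal.

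A truncation might simply be unstable when warm, so check protein levels for any that fail.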